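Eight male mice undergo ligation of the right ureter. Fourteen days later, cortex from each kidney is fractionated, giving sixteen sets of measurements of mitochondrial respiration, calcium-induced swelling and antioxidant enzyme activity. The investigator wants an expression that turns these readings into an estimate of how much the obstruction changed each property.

Most people would subtract left from right within each mouse, since pairing removes variation between animals. To see what else it removes, build up the readings.

Let S be the mean after sham surgery. Obstruction shifts the tied kidney by a, giving O = S + a. The contralateral kidney filters more and shares the circulation, so it has its own shift, giving C = S + b. Therefore:

O − C = (O − S) − (C − S) = a − b.

This equals the desired effect, a, only when b is zero. Yet contralateral mitochondria can be substantially impaired at 14 days. When b approaches a, two damaged kidneys give a difference near zero. Conversely, a contralateral rise in catalase creates a difference even when a is zero. Replication only sharpens a − b. Separating the terms requires measuring S, and the procedure follows.

1. Run a new cohort with concurrent, time-matched shams. Process all three kidney groups together at equal protein concentration, so that batch and loading add no further terms.
2. Estimate O − S, C − S and the paired O − C with confidence intervals. Treat b as negligible only if its interval excludes a meaningful change.
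3. Because b varies by endpoint, repeat this for each, including respiration on pyruvate plus malate and on succinate plus rotenone.
4. Because division hides baseline shifts, report absolute absorbance at 520 nm alongside the calcium response, (initial − final)/initial. Already swollen mitochondria may respond little.
5. Because scattering also depends on purity, test low absorbance for permeability transition with EGTA and cyclosporin A. Compare recovery too, though equal recovery does not establish health.

Evidence on the size of b is sparse, and establishes neither equal damage, a mechanism nor swelling in vivo. The existing pairs remain valid for asking how the sides differ.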